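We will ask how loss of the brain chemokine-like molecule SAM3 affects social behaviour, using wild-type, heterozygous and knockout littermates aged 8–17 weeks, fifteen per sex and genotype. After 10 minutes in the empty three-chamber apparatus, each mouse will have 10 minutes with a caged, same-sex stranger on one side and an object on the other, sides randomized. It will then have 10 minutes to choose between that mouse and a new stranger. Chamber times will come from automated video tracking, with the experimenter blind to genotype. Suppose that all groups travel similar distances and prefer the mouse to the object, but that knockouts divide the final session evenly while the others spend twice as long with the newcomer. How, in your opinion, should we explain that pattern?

Chamber time records where a mouse chooses to stay, so a preference for the newcomer requires it to tell the two mice apart, remember one and favour the other. If SAM3 were irrelevant, knockouts should show roughly the same two-to-one split as their littermates.

Could they simply be unable to recognize anything as new? With little delay and the familiar mouse still present, the memory demand is light, so a general impairment would have to be substantial to erase the preference. Similar travel distances and intact sociability make gross dysfunction unlikely, although neither tests recognition. This possibility limits any claim that the defect is exclusively social, but the loss of social novelty preference would still be real.

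Poor smell could also spare the easy distinction between mouse and object while blurring that between individuals. Nothing here points to it, and odour habituation and dishabituation would check it. A fixed side bias is a weak explanation, because sides are randomized and the same animals followed the social stimulus in the preceding session.

I would explain the pattern as impaired social novelty preference with preserved sociability, with one functional copy of the gene apparently sufficient. Support that with the genotype-by-stimulus interaction, and check that individual knockouts cluster near an even split. Weaker social recognition is the natural working hypothesis, although reduced interest in newcomers would look the same. Add novel object recognition at a matched delay if you want to go further and call the deficit specifically social.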